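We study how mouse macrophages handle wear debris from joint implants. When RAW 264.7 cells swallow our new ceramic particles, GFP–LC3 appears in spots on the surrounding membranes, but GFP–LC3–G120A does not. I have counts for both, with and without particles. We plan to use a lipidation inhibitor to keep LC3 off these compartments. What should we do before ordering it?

Concluding now that lipidation is required could send you after the wrong target. The macrophages' own lipidated LC3 may be crowding out a mutant that could otherwise bind, though evidence for such masking is thin. Express each reporter separately in parental cells and ATG5 knockouts verified to lack LC3-II. Count membrane-associated spots, subtracting each combination's particle-free baseline. If particles recruit both reporters in knockouts, lipidation is dispensable, and blocking it is unlikely to keep LC3 away. If neither is recruited there although the compartments still form, your plan has support.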